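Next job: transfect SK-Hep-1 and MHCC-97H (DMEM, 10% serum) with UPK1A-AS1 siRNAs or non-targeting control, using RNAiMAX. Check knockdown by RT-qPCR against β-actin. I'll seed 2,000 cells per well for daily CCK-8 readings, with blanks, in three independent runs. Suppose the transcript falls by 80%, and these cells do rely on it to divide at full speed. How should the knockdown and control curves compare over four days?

I start with what these methods were built for. Transfected siRNA works best on cytoplasmic messages in cells that take up lipid complexes readily. UPK1A-AS1 is a long non-coding RNA, so a nuclear pool could escape, but an 80% fall shows that most of it is reachable. The siRNA will dilute as cells divide, though knockdown usually lasts through most of a four-day assay.

CCK-8 assumes that dye reduction tracks viable cell number and that cultures stay below saturation. These adherent lines suit it well. Starting from 2,000 cells in a 96-well plate, with doubling times of roughly one to one and a half days, I would expect crowding only near the end, if at all. Metabolism per cell would have to rise substantially to hide slower division, and nothing here suggests that.

Could off-target silencing mislead me? It can slow growth, but to erase the expected gap it would have to speed growth enough to offset a real dependency, across different siRNAs and both lines. That is unlikely. Agreement between separate sequences would also support attributing the effect to UPK1A-AS1.

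I therefore expect the blank-subtracted curves to start together, with knockdown wells rising more slowly in both lines. The gap should emerge around days two to three and be clearest on days three to four. Knockdown cells should still grow, and the 80% transcript loss does not imply an 80% lower signal. As a rough illustration, two doublings instead of three would leave half the control reading.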